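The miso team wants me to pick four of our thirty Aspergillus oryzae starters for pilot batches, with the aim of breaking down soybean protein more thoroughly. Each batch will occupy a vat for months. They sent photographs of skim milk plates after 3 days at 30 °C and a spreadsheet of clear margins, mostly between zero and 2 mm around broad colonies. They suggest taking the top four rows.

Each margin in that spreadsheet is the distance cleared by protease minus the distance covered by the mold. A. oryzae can overrun its clearing as it forms, so the top rows might simply be slow spreaders, and I could discard our best starter. Younger plates may hold too little enzyme to settle it.

Before assigning vats, I'll replate about 1,000 conidia per spot on replicate, equally deep plates of one nitrate-free medium. After 3 days at 30 °C, I'll mark the edges and bag the plates for 7 days at 4 °C. Chilling halts the mycelium, while enzyme already released goes on digesting. Then I'll measure colony diameter C and clearing diameter H and shortlist by (H − C)/2, checking that the edges stayed put, a known producer cleared and blank agar stayed opaque.

I don't know that this can separate close competitors, so the shortlist will be generous. Supernatant assays at miso pH and temperature, followed by small koji preparations, will decide the final four, since plate rankings may not carry over.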